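Immunologists sometimes need a control that T cells cannot recognise, so they mutate HLA-A2, the protein that shows peptides to those cells. But a standard mutation, K66A, can leave activation standing, probably because receptors grip in different places and need only a feeble signal.

Imaging physicists need a room free of radio noise for deuterium scans, so they turn out the lights. The noise can persist, probably because the lamp electronics remain powered until someone throws the breaker. Both groups risk mistaking "turned down" for "gone".

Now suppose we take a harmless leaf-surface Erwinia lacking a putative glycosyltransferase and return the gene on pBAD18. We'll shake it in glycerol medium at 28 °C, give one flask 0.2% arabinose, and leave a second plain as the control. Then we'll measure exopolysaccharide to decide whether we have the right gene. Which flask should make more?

Ask what entitles us to call the plain flask zero. Its promoter is the dark lamp that still has power, and the pathway, like a T cell, may respond to very little. That flask could look wild type, and we would wrongly decide that the gene adds nothing.

The next part you have to be told. For one such Erwinia gene, leakage rescues completely, and standard induction brings production down to the mutant's level. We don't know the mechanism, and other genes may need inducer, but the plain flask could well win.

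So treat it as a real test. Measure it against mutant and wild type carrying empty vector, per cell and at matched growth phase, and accept reproducible rescue. Then induce the same construct in the wild type. If production falls below its induced empty-vector partner's, overexpression is causing the defect, and failure at 0.2% cannot rule out your gene.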